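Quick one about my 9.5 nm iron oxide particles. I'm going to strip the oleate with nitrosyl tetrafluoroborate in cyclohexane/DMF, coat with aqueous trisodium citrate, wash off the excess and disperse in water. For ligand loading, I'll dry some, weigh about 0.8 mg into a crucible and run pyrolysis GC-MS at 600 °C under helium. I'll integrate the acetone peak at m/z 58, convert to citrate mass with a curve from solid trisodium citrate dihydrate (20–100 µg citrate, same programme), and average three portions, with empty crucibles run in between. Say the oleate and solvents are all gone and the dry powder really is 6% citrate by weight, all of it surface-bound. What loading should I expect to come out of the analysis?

You can't count on getting 6%. You may get three closely agreeing values, but they could be well off, possibly severalfold. My guess would be low, though neither the direction nor the size can be predicted reliably.

The amount is fine: 0.8 mg at 6% is 48 µg of citrate, comfortably within your curve. But that curve only applies if bound citrate gives the same acetone yield as the sodium salt. Acetone is one of several competing products, alongside carbon dioxide, anhydrides and char, and its share depends on what the carboxylates are attached to.

Your standard decomposes as a bulk alkali salt, leaving carbonate. Your sample has roughly 40 iron atoms per citrate, with every citrate touching a reactive surface. Iron(III) can oxidise it, and the hot oxide can catalyse both the formation of ketones and their further breakdown. There is no reason for those effects to balance. Averaging three portions repeats the same bias, and the empty crucibles only check carryover.

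I'd get the loading from combustion carbon analysis instead. With the oleate and solvents gone, 6% citrate corresponds to about 2.3% carbon, which is readily measured. If you need pyrolysis for routine work, calibrate with known amounts of citrate adsorbed onto the same stripped particles, at similar coverage and oxide mass, and check that curve against the carbon result.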